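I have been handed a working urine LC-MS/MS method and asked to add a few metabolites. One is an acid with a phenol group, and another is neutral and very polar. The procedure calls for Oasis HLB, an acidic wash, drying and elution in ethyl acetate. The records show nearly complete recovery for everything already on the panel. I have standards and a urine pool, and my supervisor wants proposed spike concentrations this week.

I am tempted to borrow the old recoveries, but that could put me out tenfold. This combination can lose nearly all of a phenolic acid without troubling its neighbors, so I will pencil in 10%. Moving blindly to Bond Elut Plexa could rescue the acid and sacrifice the neutral. Neither expectation rests on much evidence, which means I need my own numbers.

My first job is therefore to put the full panel through both sorbents. Each gets blanks, three aliquots spiked beforehand and three spiked after extraction. The ratio of those areas, before over after, times 100, gives percent recovery. Anything native to the pool needs a labeled analog.

If something goes missing, I will look in the load effluent and wash for poor retention, and in a second, methanolic elution for material left behind. Then I can change sorbent or eluent. Spiking more would only flatter my controls.

I will propose concentrations after checking low-level precision and multiplying recovery by the matrix factor, the post-extraction spike area over the solvent standard area, in both dilute and concentrated urine.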